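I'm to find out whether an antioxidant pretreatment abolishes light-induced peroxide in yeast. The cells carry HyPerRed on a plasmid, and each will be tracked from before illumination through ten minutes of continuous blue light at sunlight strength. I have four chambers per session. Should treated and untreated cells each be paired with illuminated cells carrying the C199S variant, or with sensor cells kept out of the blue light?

Plasmid copy number is the obvious worry, but tracking lets me scale each cell to its own starting brightness.

What bothers me more is that my stimulus lands on the detector too. Whenever a treatment alters detection, that alteration gets booked as biology. In dye-based antibiotic tests, ampicillin plus a dye enhancer can make resistant bacteria look dead, possibly because stressed walls admit dye. Drug-free controls miss it entirely.

My unlit cells would be just as blind. Blue light bleaches HyPerRed, and they wouldn't experience that. Lit cells would look poorer in peroxide, and I might decide there was nothing for the antioxidant to prevent.

So I'll take C199S, which fades but ignores peroxide. Bleaching can outweigh the sensor's brightening, so I expect raw traces to hold for about two minutes and then sink, faster if I turn up the lamp, even as peroxide accumulates. After scaling to baseline, I'll divide sensor values by the C199S mean at matching time, intensity and pretreatment. Untreated cells should rise above 1, and a fully effective antioxidant should hold the ratio near 1.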